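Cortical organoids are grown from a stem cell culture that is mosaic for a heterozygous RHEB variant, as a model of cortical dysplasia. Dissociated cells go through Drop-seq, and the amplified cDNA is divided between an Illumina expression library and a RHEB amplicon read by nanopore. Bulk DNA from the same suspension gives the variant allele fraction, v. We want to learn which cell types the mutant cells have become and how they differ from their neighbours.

A fraction 2v of cells are carriers. With balanced expression, n captured transcripts all miss the variant with probability 0.5^n. Mutant calls should therefore make up about 2v × mean(1 − 0.5^n) of genotyped cells.

That calculation assumes every molecule is real. Pooled PCR and misread tags may create false molecules with valid barcodes, which consensus would preserve. This explanation is untested, but barcode-only calls can exceed the prediction severalfold.

A real transcript can leave a second trace in the Illumina library. So make a strict set requiring each barcode and UMI pair to occur there under RHEB, alongside a permissive set requiring only the barcode. Genotype each from quality-weighted UMI consensuses, and raise support thresholds if calls far exceed the prediction.

Because a few false calls can invent a carrier type, assign types from strict calls alone. Because strictness discards real molecules, compare expression within those types using permissive calls, checking directions against strict ones. In patient tissue, where microglial involvement is disputed, strictly called mutant microglia require DNA testing before exclusion.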